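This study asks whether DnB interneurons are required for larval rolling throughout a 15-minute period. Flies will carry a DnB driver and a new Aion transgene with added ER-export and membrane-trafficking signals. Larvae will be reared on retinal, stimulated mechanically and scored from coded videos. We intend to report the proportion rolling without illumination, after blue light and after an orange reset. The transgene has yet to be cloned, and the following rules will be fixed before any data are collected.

A hasty analysis would declare success because rolling fell after blue light, overlooking larvae that were impaired from the outset. Efficiently trafficked Aion needs less expression, and a 20×UAS vector can push it high enough to reduce unilluminated responses.

We will accordingly build a 5×UAS line at attP2 without Syn21. The first analysis will estimate, with confidence intervals, the difference in rolling between dark-reared, retinal-fed larvae and each parental and no-retinal control. A meaningful deficit halts the study until light leaks are excluded and, if it persists, expression is lowered. Expression will be increased only where a normal baseline accompanies insufficient inhibition.

A qualifying line will receive 460 nm at 0.08 mW/cm² for 30 seconds. Independent cohorts will be scored at 1, 8 and 15 minutes, and another after immediate 595 nm light at 7 mW/cm². Acceptance requires clearly reduced rolling at every delay and recovery after reset, without requiring complete loss.

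How much overexpression matters in these cells is uncertain, so the baseline comparison will be reported whatever it shows.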